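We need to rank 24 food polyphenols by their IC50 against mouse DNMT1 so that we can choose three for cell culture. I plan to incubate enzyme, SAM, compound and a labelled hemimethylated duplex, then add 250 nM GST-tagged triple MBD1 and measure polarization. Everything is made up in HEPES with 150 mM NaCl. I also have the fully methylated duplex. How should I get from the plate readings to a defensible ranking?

A ranking from that plate could reflect disrupted DNA binding while missing real inhibition. At 150 mM NaCl, triple MBD1 barely distinguishes substrate from product, probably because nonspecific electrostatic binding dominates. Establish selective detection before fitting any IC50.

1. Start detection at 400 mM NaCl and 1.5 µM MBD1 fusion. The final well should also contain 10–20 nM probe, 20 mM HEPES at pH 7.4, and EDTA and DTT at 0.5 mM each. Competitor DNA is untested as a substitute for salt.

2. Verify this on your duplexes, since findings are not consistent among laboratories. Titrate both to several micromolar protein at several NaCl concentrations between 150 and at least 400 mM.

3. Fit both dissociation constants. Select salt that makes Kweak/Ktight large while product binding still approaches saturation, and put the protein near √(Kweak × Ktight).

4. Calibrate with 0–100% product mixtures, read after 10–15 minutes, and require a linear response.

5. Run the enzyme reactions without NaCl, which inhibits DNMT1. Use twice the final probe concentration and a time at which product is still accumulating linearly. Include vehicle and no-SAM controls.

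6. Add an equal volume of 3 µM fusion protein in 800 mM NaCl, or double your own optimized values. This stops methylation, makes detection selective and releases DNA from DNMT1, whose binding would otherwise raise polarization. Read after the same wait as the standards.

7. Test each compound dilution against an enzyme-free 1:1 mixture of substrate and product. A shift there signals interference with detection, so that compound needs an independent assay.

8. Convert readings to product fractions and calculate percent inhibition as 100 × (1 − product with compound/product with vehicle). Fit inhibition against concentration, then choose your three from the compounds that passed the interference check.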